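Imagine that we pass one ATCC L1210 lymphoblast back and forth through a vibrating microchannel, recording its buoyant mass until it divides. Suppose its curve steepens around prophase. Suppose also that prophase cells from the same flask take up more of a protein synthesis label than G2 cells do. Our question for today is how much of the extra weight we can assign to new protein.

Most of you will want to say all of it, since two measurements agree. But two things can rise together without one accounting for the other. These cells swell in early mitosis, and that contributes to the steeper curve. Block swelling with EIPA and the extra accumulation disappears, while translation carries on at its elevated rate. You would have credited protein synthesis with mass that can be removed without touching protein synthesis.

So here is what you do. Weigh cells every minute or so, with and without 10 µM EIPA, present from 1–4 hours before mitosis onward. Use volume or density to verify the block, make sure G2 growth holds up, and mark entry by something other than swelling. Compare the early mitotic peak with the late G2 peak. Then confirm that prophase translation is unchanged, using 10-minute O-propargyl-puromycin pulses normalised to G2 in unarrested cultures.

Do not rename the treated slope "true synthesis", because it could understate biosynthesis. In your report, give the mass gain and its EIPA sensitivity as one finding, and the increase in translation as another.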